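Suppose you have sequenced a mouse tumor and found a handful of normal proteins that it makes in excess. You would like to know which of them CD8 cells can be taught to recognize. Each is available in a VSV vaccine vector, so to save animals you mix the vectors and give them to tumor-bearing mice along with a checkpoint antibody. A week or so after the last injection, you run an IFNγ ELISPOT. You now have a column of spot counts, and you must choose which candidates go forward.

Most of us would cross out the zeros. But we chose that harvest date to suit the virus. Antiviral T cells peak around days 7 to 10, whereas a response to an encoded self-antigen can go on building for weeks. Mixing also cut each vector's dose, so a good candidate may be invisible on day 10 and clearly present on day 30.

So first, and above all, make your decision about 30 days after the last dose. Keep a day 10 cohort to see the trend, but reject nothing on it alone. Assign harvest dates beforehand, and use your survival curves to start treatment early enough for controls to get there.

Second, compare candidates at equal dose per vector, and give every pooled negative another chance alone at full dose.

Third, at both harvests, include an irrelevant-antigen vector group matched for total dose and antibody, plus an antibody-only group. You need both because blockade can expand antitumor cells by itself, and a vector without tumor antigen can suppress them.

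Fourth, test purified CD8 cells against the tumor, an unrelated tumor, your candidate peptides and a vector peptide. This shows whether a late rise belongs to your antigen. Use the same plating density both times, adding a lower one late in case the wells get crowded.

Fifth, subtract unstimulated from stimulated spots, multiply by a million, and divide by the CD8 cells plated. Keep whatever exceeds vector controls from the same day. If it is borderline but rising, look later. Record deaths too, since survivors tend to be stronger responders and flatter your late average.

The evidence for this delay is thin and its cause unproven. Treat day 30 as a starting point, and run your own time course for other vectors, foreign antigens or tumor-free animals. Finally, whether your antigen helps control the tumor takes a separate experiment.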